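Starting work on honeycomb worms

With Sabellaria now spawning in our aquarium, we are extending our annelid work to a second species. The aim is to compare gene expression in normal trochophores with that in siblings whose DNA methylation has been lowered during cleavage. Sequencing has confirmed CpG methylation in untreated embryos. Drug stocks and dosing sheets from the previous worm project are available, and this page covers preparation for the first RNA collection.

1. Screen afresh, because cytidine analogs act differently even in related worms. Test several inhibitors together against solvent, including 10–100 µM zebularine and about 5 µM GSK-3484862, which is effective in anemones but uncertain in annelids.
2. Sequence at least three crosses and calculate methylated over total CpG calls, since damaged embryos may remain fully methylated.
3. Select the lowest concentration giving consistent loss with gastrulation and body plan preserved, since demanding a halving favors toxic treatments.
4. Base replication on the pilot's loss and variability, since the achievable change may be only a few percent.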